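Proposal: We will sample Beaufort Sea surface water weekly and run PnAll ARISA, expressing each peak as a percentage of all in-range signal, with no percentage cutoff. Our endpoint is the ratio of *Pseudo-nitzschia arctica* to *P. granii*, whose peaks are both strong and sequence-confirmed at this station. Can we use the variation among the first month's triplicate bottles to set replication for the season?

Review: Your percentages trust a primer pair to define a group. Such tools can admit outsiders in new surroundings, which distorts any result that depends on the total or on the number of kinds detected. In Arctic water, PnAll also amplifies *Fragilariopsis oceanica* at 190 bp, and unidentified peaks may be other genera. Counting them inflates *Pseudo-nitzschia* richness and depresses every share, so those measures require classified peaks.

That may well happen in your bottles, but your endpoint divides one confirmed peak by another from the same trace. Whatever the total contains, it cancels, and no cutoff can make either peak disappear as the total grows. Go ahead as written: calculate the 178 bp to 180 bp ratio for each bottle, and set replication from the variance of its logarithm.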